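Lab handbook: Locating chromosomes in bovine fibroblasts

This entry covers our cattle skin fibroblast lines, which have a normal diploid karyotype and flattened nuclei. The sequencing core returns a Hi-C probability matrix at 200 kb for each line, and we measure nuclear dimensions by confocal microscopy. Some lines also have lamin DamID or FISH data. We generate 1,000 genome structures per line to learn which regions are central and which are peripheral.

Each Hi-C read pair records two pieces of DNA that were neighbors in one nucleus. Because chromosomes have different neighbors in different cells, contacts between them are spread thinly over an enormous number of pairs. These faint entries jointly carry much of the information about where chromosomes sit.

1. Enter 0.002 as the last interchromosomal cutoff, and set the intrachromosomal cutoff separately. This is the choice that matters most. Ending at 0.01 or even 0.008 skews radial profiles and blurs A/B segregation. A contact is placed in roughly 1,000 × p structures, so we are keeping those that appear only twice.
2. Load contacts in rounds, beginning with the most probable. Within each round, alternate assigning contacts to structures and optimizing coordinates until convergence, so that weaker contacts refine a settled arrangement.
3. Finish all rounds even if the violation report looks excellent. It cannot tell you about contacts that were never loaded.
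4. Run independent repeats, and compare radial profiles and segregation over the closing rounds. Differences between rounds that exceed those between repeats mean the cutoff still influences the result.
5. Consider fitting DamID, because Hi-C alone can predict lamina association poorly in flat nuclei. If the library is poor in interchromosomal contacts, fit both DamID and FISH where available to help supply the missing positional information.
6. Reserve some DamID, TSA-seq or imaging data for validation, since a plausibly folded chromosome can still be misplaced. Take particular care with shallow or noisy libraries. The 0.002 setting rests on narrow, idealized evidence that does not cover ligation noise or lower values.
7. Recalibrate if you change bin size, population size or software, as the number may not transfer. Take one population as the truth, simulate its contact map, and rebuild it three times at each of several cutoffs. Adopt one that recovers the known radial profiles.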